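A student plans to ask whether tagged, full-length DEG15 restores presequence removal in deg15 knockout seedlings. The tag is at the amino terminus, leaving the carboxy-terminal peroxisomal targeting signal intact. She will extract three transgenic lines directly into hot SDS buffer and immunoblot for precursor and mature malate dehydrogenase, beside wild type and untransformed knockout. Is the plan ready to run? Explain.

Model answer: A tag might be expected to block import, but this one is at the opposite end from the targeting signal. A subtler issue is reliance on a readily cleaved reporter, whose product can arise without the specific activity being sought. In vitro, malate dehydrogenase precursor misleads in just this way, since general proteases also convert it to mature size.

For that error to arise, indiscriminate cutting must contribute to the product. Here processing takes place in living plants, where maturation of this precursor is known to depend on DEG15.

The plan is therefore ready. She should run the blot as described, expecting precursor in the knockout and mature protein in the wild type. Return of the mature band in the transgenic lines can be read as complementation.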